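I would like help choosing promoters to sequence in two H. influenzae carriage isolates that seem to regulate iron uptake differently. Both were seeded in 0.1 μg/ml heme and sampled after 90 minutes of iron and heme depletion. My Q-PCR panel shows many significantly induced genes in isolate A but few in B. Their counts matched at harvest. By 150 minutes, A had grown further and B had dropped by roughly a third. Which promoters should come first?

Hold off on sequencing, because B's short list may reflect unusable RNA. In heme-starved cells, transcript yields can scatter badly while counts are still peaking, and a modest fall afterward may be the only sign on the plates. That scatter would make induced genes miss significance. Matching counts at harvest do not rule it out.

First, repeat B's curve and inspect total RNA and target yields across independent cultures at 90 minutes. Counts alone cannot tell you how large the scatter is. Next, seed both isolates at several heme levels, including 2 μg/ml, and count half-hourly through 150 minutes of depletion. Select the lowest shared level at which both stay viable, yield consistent RNA, and show reversible induction of hitA, tbp1 and hxuC with steady ompP2. Raising heme only for B would confound isolate with treatment.

Then rerun the panel. Calculate ΔCt as target minus gyrA Ct, ΔΔCt as depleted minus replete ΔCt, and induction as 2^(−ΔΔCt). Compare ΔΔCt directly between isolates, and sequence promoters where the difference persists.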